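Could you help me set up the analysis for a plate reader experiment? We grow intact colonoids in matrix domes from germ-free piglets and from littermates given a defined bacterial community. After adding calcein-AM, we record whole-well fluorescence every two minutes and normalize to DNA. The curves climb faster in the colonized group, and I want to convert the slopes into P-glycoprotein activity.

Those slopes cannot rank the groups for efflux. Esterases generate the signal, and colonization can strongly induce them alongside P-glycoprotein, so a steeper curve can accompany more pumping. Your reader also counts dye held in each closed lumen. Induction is unproven in your cultures, so compare hydrolysis in lysates.

To measure pumping, grow tight, polarized monolayers on inserts and read rhodamine 123, which is already fluorescent, in the receiving chamber. Divide basolateral-to-apical permeability by the reverse permeability, with and without tariquidar. Compare the inhibitor-sensitive efflux, treating each piglet as one replicate.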